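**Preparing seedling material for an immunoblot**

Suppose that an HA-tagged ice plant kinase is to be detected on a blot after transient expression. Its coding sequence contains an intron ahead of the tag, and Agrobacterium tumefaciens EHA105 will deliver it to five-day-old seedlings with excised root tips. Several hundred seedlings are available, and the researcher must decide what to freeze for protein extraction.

Try cotyledons first, and check that choice on a small blot before the bulk harvest. Load equal amounts of cotyledon, hypocotyl and root protein from one batch, looking for the full-length product that requires plant splicing.

The wounded root is a tempting but risky source. In three- to five-day-old ice plant given pBISN1 by EHA105, excision makes GUS staining more frequent, yet it appears largely in cotyledons and not in roots. A tagged kinase may be distributed differently. Treat a missing root band as no proof of failed transformation, and freeze the organ giving the strongest band.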